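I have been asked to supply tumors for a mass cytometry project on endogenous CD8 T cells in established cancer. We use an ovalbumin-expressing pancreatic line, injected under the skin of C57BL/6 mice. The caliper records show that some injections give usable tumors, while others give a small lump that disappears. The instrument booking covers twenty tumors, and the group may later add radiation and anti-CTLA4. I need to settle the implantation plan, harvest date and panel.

My first thought is to inject more cells, but the early CD8 response could still slow or reject the grafts. A single depleting dose of anti-CD8 at inoculation can let tumors establish in every mouse.

Would that leave me only a few bystanders to measure? It should not. By about three weeks, CD8 cells recover, infiltrate abundantly and express exhaustion markers, probably because the tumor keeps supplying antigen after the antibody wanes. The evidence is narrow, so I will first pilot take, growth and infiltration against an isotype control.

1. I will order a validated depleting clone such as 2.43. Twenty mice need 4 mg plus excess.
2. On day 0, I will inject 2.5–5 million cells subcutaneously and 200 µg of antibody intraperitoneally. Every group except undepleted controls gets this dose, once only.
3. I will confirm depletion in blood within a few days and follow recovery weekly, using a staining antibody that 2.43 does not block.
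4. I will harvest or start treatment at about three weeks, waiting longer within humane endpoints if CD8 cells have not returned.
5. My CD8 panel will cover PD-1, CD39, LAG-3, TIGIT, CD44, CD62L, Ki67 and an antigen multimer. I expect mostly CD44-positive, CD62L-negative cells. CD4 and Foxp3 stay in to capture regulatory cells.
6. I will record tumor take, CD8 cells per gram and peptide-stimulated interferon gamma, since markers alone cannot prove lost function.
7. If therapy goes ahead, I will treat undepleted controls identically, compare responses and stain tumor-specific CD8 cells from both groups for CD103.

That last step matters because briefly blocking the implantation response can prevent later cures by radiation plus anti-CTLA4. Starting the combination three weeks after anti-CD8 is untested, and normal counts will not guarantee normal residency, repertoire or responses. I will not use these mice to study initial priming or spontaneous rejection.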